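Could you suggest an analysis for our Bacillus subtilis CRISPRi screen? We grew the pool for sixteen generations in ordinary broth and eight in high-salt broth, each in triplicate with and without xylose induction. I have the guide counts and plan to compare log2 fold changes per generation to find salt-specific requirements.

Depletion can level off, so dividing by generations can manufacture salt-specific hits. Plot long-screen against short-screen fold changes. Unless the trend is straight with slope two, calculate strain doublings, n = m + log2((x + 0.5)/b), from culture generations (m) and induced (x) and mean uninduced (b) counts per million. Align all induced samples by cyclic LOESS to get n*. Rebuild counts as b × 2^(n* − m), restore read totals and round. Test the salt-by-exposure interaction, coding exposure as induced/uninduced if the corrected slope approaches one, or generations if two. Validation is limited, so retest hits individually.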